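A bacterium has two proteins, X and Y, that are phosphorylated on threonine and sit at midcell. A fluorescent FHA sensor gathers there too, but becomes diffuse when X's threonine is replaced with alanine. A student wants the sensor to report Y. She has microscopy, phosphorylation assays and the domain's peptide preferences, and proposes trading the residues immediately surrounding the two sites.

**1. Why might X keep the sensor while Y gains nothing?**

The trade moves only the motif. X may have a second binding surface or supply most of the accessible phosphothreonine.

**2. How should she test for another surface?**

She should model both whole phosphoproteins with the sensor, then mutate contacts unique to X in X, the sensor, and both. Reduced recruitment is supportive if phosphorylation and sensor abundance are unchanged and aggregates are absent.

**3. What would implicate availability?**

Domains with different peptide preferences all following X would suggest it, without proving it.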